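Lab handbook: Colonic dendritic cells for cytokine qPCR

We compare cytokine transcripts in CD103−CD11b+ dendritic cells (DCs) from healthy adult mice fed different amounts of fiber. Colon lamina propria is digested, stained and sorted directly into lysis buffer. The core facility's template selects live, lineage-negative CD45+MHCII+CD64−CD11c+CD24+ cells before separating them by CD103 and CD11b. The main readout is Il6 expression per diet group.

1. Add CD14 and CD26 to the template. Roughly 30% of its CD103−CD11b+ gate is CD14+, comprising DCs and atypical macrophages that lack CD64, F4/80, CD88 and CX3CR1. These macrophages are rich in Il6, so a change in their share could masquerade as altered DC expression.
2. Harvest the same colon segment every time, because both CD14+ subsets vary along its length.
3. Dump Ly6C+, CD64+ and CD88+ cells to remove monocytes and ordinary macrophages. Never dump CD14, since that sacrifices Th17-inducing DCs.
4. Display CD14 against CD26 within the final gate. Place boundaries using staining controls, CD103+ DCs (CD14−CD26+) and conventional macrophages (CD14+CD26−), which provide references in each sample.
5. Sort CD14−CD26+ and CD14+CD26+ cells into separate tubes, because both are DCs. Keep CD14+CD26− macrophages out of the DC lysates.
6. Inspect a pilot sort kept intact, because these assignments rest on one laboratory's steady-state work. DCs should look dendritic and ingest little zymosan, whereas macrophages should be vacuolated and ingest it readily.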